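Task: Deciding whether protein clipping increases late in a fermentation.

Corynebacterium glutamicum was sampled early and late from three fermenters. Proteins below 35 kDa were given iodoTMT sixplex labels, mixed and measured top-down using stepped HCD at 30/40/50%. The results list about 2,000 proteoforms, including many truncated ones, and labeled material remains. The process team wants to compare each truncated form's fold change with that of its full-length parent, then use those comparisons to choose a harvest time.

Likely obstacle: Each comparison needs complete reporters for both partners. Energies that sequence an intact protein well are usually too low to free its reporters, so perhaps only one cysteine-containing identification in four will have six channels. Few pairs will survive, however accurate their ratios appear.

Remedy:

1. Reacquire with two MS2 events on every precursor, using CID at 25% normalized energy to identify it and HCD at 80% to quantify it. This is the essential change. It sacrifices around 30% of identifications but roughly doubles the number quantified.
2. Forecast the yield as identifications × cysteine-containing fraction × reporter completeness. Allow about 0.4 for the cysteine fraction in bacteria and 0.6 for completeness. Here, 1,400 × 0.4 × 0.6 predicts around 340 proteoforms, and fewer pairs.
3. Isolate with a 2 m/z window. Widening it tends to compress ratios, while narrowing it loses quantifications for little benefit.
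4. Use FAIMS with stepped compensation voltages to raise yield and reduce compression. Include more negative voltages, which favor small species such as clipped products.
5. Combine reporter intensities across scans whose deconvolved precursor masses agree within 10 ppm and 30 seconds, including unidentified scans. FLASHDeconv does this.
6. Retain only proteoforms with a cysteine and all six reporters. A clipped form that has lost every cysteine carries no tag, so its apparent reporters suggest co-isolation.
7. If pairs remain scarce, fractionate the pooled material. Doubling the depth can take seven or eight times the instrument hours.

Verification: The energies and yields are starting points drawn from a single instrument. Measure completeness among cysteine-containing identifications in a pilot injection and update the forecast. Check compression separately by mixing one proteome labeled at known ratios with another labeled equally across channels. When advising on harvest time, report incomplete pairs as unmeasured, since they say nothing about whether clipping changed.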